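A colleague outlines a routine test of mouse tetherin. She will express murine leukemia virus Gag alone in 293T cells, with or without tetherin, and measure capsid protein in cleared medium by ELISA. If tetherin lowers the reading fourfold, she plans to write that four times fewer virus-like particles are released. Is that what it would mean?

It would mean fourfold less supernatant antigen, which includes free protein and sets no minimum for the particle effect. For HIV-1 in HeLa cells, pellets can show a larger difference than medium does. Results vary by lab, so treat this as a risk to check with your Gag. Pellet equal volumes, assay input, pellet and remainder in matched buffer, and confirm that the amounts balance. Measure cellular Gag to compare total production. If the pellet and medium ratios disagree, give both, together with recovery.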